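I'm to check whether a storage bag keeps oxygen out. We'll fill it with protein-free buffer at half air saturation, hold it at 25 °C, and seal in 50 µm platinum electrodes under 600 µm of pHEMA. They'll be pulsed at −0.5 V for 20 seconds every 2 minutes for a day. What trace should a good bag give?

Each reading drives a reaction inside the sensor, and I'm asking for 720 of them. If a measurement leaves even a slight lasting mark on its instrument, repetition builds that into a trend. Pausing lets the sample recover, but needn't undo the mark.

These electrodes happen to drift upward, possibly because intermediates of oxygen reduction alter the gel. At air saturation, this schedule adds roughly 65% in a day. My figure may differ, but even a perfect bag could seem to leak.

So I need to limit the pulse count, however well oxygen returns between readings. I'll read hourly, which should add only about 3%, and loses little with a coating that takes some 37 minutes to reach 90% of a step. I'll also compare air-saturated readings before and afterwards, since a gain would point to the pulsing. On that schedule, a good bag should give a nearly flat trace.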